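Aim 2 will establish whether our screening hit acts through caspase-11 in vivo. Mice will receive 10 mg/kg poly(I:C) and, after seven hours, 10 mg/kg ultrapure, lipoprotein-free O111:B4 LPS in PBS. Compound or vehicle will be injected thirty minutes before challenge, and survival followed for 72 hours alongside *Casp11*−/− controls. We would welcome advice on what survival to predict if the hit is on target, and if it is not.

Many reviewers would ask about contaminants stimulating TLR2, but your lipoprotein-free preparation answers that. My concern is that the aim tests a single mechanism with an endpoint on which several converge. Where each is needed to reach that endpoint, rival explanations of a drug's action predict the same result, and observing it can't decide between them.

If the hit inhibits caspase-11 well, expect most treated mice to survive, like the knockouts. If it leaves caspase-11 untouched and blocks TLR4, most may survive as well. The aim could therefore appear to succeed with its hypothesis false.

The proposal seems to assume that poly(I:C) priming takes TLR4 out of the model. It bypasses TLR4 for inducing caspase-11, but death can still require the receptor until the challenge reaches roughly 25 mg/kg. Because that value derives from a single colony, please add a pilot around it in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. Adopt the lowest dose that reliably brings *Tlr4*−/− animals to humane endpoints while leaving *Casp11*−/− animals an advantage.

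Then revise the predictions. Vehicle-treated wild types should succumb within about a day, and TLR4 knockouts within about two. Perhaps a quarter of caspase-11 knockouts will survive, and a selective inhibitor should at best equal them. Power the aim for that modest rescue, and make protection in *Tlr4*−/− mice, backed by an enzyme assay, its criterion of success.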